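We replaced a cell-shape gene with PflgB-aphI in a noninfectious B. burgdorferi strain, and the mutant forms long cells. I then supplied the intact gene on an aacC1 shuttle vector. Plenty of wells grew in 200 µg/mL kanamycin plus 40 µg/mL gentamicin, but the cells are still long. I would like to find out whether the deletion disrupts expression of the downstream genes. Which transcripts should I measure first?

Your deletion is marked with PflgB-aphI, which can itself permit growth in 40 µg/mL gentamicin. It can raise the minimum inhibitory concentration from around 20 to 80 µg/mL, so those long cells may simply lack the complementing vector.

Postpone the RNA work. Titrate gentamicin in twofold steps against the original deletion mutant, then passage your candidates beside it at a dose that stops it, using no less than 80 µg/mL and retaining kanamycin. Check survivors for the vector by PCR. If none survive, transform again at that verified dose. Investigate downstream genes if confirmed transformants remain long.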